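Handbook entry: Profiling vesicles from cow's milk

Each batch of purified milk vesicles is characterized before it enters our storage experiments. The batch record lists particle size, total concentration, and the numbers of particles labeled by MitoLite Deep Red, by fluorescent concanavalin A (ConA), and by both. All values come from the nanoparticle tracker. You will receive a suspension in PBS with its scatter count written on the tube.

Counting double positives puts ConA and MitoLite in one tube, where adding them together can wipe out most MitoLite detection despite their different targets.

1. Incubate with MitoLite alone first, because this preserves much of its signal. Try one hour, although the best interval is unknown.
2. Add ConA without washing and allow another hour for glycan labeling.
3. Run matched single stains, because milk vesicles may behave differently from other sources.
4. Compare each channel's fluorescent-to-scatter ratio with its single stain to reveal remaining interference. If losses exceed replicate spread, extend step 1 or reduce ConA.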